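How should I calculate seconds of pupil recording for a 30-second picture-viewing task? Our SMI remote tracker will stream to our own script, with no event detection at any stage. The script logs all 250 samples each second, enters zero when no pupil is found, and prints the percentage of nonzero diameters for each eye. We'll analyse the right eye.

Unequal loss between the eyes would be the common worry, but you get a separate figure for each.

Converting a percentage into time can mislead when the percentage pardons certain gaps. BeGaze's tracking ratio does this: samples labelled as blinks aren't counted as lost, and since blinks apparently have no length limit, long dropouts can go unpenalised. That requires a step that assigns the labels, however, and your pipeline has none. Every sample without a pupil lowers your percentage, whatever caused it.

Simply multiply the right eye's percentage by the trial duration. A trial at 90% contains 27 seconds of measured pupil signal, and you can report it as such.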